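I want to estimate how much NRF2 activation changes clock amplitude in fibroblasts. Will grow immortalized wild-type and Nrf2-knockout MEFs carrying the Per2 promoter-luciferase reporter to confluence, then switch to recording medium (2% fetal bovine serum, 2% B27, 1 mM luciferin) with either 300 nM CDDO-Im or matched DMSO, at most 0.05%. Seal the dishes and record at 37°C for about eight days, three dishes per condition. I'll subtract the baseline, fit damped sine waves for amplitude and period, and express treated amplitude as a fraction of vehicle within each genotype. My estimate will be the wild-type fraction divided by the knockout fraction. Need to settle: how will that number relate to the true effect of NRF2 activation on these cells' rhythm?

Let's write the wild-type fraction as the NRF2 effect multiplied by everything else the drug does. The knockout fraction estimates that second term, so dividing leaves the NRF2 effect, provided the other effects are similar in both lines. Differences in reporter expression and starting amplitude cancel within each genotype.

Now we ask whether eight days of CDDO-Im simply poisons the cells. Shared toxicity divides out, but the knockout has weaker electrophile defences and could suffer more. If the true fraction were 0.5 and the knockout alone lost 20% of its amplitude, we would report about 0.63, understating the suppression. Hiding the effect entirely would take injury comparable to the effect itself. Although 300 nM is ample for NRF2 activation, we are giving one dose of a reactive, labile compound to confluent cells, with albumin from serum and B27 to bind it and B27 antioxidants to support them. Modest bias is possible, but wholesale poisoning seems unlikely. A collapsing raw baseline or a depleted final monolayer would reveal it.

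We also need a measurable knockout rhythm, since a denominator near noise would make the ratio unstable. Even a considerably weaker rhythm should be fittable over several cycles, using the same window for every dish.

So we should expect the number to be a reasonable estimate of the NRF2-dependent fold change in Per2 reporter amplitude at this dose, with 0.5 meaning roughly a halving. A knockout fraction near one would support that directly, while any extra knockout injury would push the ratio upward.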